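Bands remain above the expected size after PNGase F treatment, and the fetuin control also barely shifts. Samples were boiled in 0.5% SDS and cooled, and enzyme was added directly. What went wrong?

The SDS almost certainly inactivated the PNGase F. It needs an excess of nonionic detergent, added before the enzyme, to sequester the SDS. Since fetuin also failed, this run says nothing yet about your protein.

Heat 10 to 20 µg of protein in 10 µL of 0.5% SDS and 40 mM DTT at 95 to 100 °C for 10 minutes. Cool, then add 2 µL of 10% NP-40, 2 µL of 10× reaction buffer (50 mM sodium phosphate final, pH 7.5) and 5 µL of water. Mix, add 1 µL of enzyme last, and incubate at 37 °C for one to two hours. Triton X-100 also works. Leftover digests without loading buffer can usually be rescued with NP-40 and fresh enzyme.

Run untreated samples alongside. Fetuin should drop clearly, though its O-glycans keep it above its polypeptide mass. If it still barely moves, check the pH and try a new vial of enzyme.

If fetuin shifts but your protein stays high, digest overnight with more enzyme. Any remaining excess may reflect O-glycans, which you can test with sialidase plus O-glycosidase, or simply anomalous migration. For plant or insect material, consider PNGase A, because core α1,3-fucose blocks PNGase F.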